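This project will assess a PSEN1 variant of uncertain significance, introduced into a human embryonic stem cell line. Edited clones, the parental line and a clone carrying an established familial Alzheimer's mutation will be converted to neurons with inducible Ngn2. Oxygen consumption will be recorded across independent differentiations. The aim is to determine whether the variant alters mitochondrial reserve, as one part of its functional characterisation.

The primary comparison will use neurons kept in B-27 minus antioxidants from day 5. Antioxidant-rich maintenance medium can obscure a loss of spare capacity and make a damaging variant appear harmless.

1. Induce with doxycycline for five days, using a construct without Bcl-xL, which could also protect against stress.

2. Remove doxycycline and transfer all lines to Neurobasal Plus containing 2% B-27 minus antioxidants, 1% CultureOne, 1% GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. Renew it every three days. Maintain otherwise identical wells with complete B-27.

3. Measure on days 12 and 20. Co-induction of miR-9/9* and miR-124 can expose a deficit at the first date, but Ngn2 alone may need the second. An early null result will count as inconclusive.

4. Record baseline in assay medium with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Add 1 µM oligomycin, then FCCP titrated around 0.5 µM, then 0.5 µM rotenone and antimycin A.

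5. Deduct the final rate from the last baseline and FCCP rates to obtain basal and maximal respiration. Compare the maximal-to-basal ratio between genotypes, with differentiations as replicates.

6. Count nuclei and stain for maturation markers to rule out selective death or developmental delay. Score the fraction of CellROX-positive neurons for corroboration. Should parental cultures deteriorate, shorten antioxidant withdrawal equally for every line.

Support for this design is limited and inconsistent across laboratories, and antioxidants remain the likely but unproven explanation. A pilot with the established mutant and parental line in both media will therefore check the effect and estimate its size. A lower ratio will be described as vulnerability under reduced antioxidant support, since ascorbate remains present.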